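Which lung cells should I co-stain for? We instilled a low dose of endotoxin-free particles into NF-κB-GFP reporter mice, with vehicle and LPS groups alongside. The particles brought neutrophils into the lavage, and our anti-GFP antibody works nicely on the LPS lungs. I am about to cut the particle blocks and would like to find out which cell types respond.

Plan a cell isolation before buying more antibodies. After a mild sterile stimulus, GFP staining can be blank in every cell type of an inflamed lung. Your LPS slides show only that strong activation is visible. Limited sensitivity is the likely reason, although the evidence is narrow, so compare your own slides with qPCR.

Find the transcriptional peak in whole lung, then collect at least four independent preparations each for particles, time-matched vehicle and LPS. Wild-type mice will do. Sort macrophages from lavage to remove neutrophils. Digest the perfused lung with dispase, separate out CD45-positive cells, deplete fibroblasts, and check the epithelial fraction for pro-surfactant protein C.

In each fraction, measure Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. Subtract the mean Ct of Actb and Hprt to get ΔCt, then subtract that fraction's vehicle ΔCt to get ΔΔCt. Induction is 2^(−ΔΔCt).

A population responds if several targets rise reproducibly, whether or not it stains. To claim NF-κB itself is responsible, add direct evidence such as DNA binding.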